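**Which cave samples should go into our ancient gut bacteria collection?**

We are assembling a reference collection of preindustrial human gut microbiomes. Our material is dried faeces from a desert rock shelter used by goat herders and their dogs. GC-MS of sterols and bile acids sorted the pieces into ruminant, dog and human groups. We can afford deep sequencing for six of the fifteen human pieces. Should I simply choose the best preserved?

Screen all fifteen for host DNA before choosing. A piece can have an entirely human lipid profile and still contain mainly dog DNA, so you could end up depositing a canine microbiome as a human reference. Bone fragments or capillariid eggs move a piece up the queue, but their absence is no reason to skip it.

1. Take about 0.25 g from the interior. Process blanks, shelter sediment and securely attributed faeces alongside it.
2. Bead beat for 15 minutes, then digest overnight with proteinase K at 35°C.
3. Remove inhibitors by centrifuging in binding buffer at 4°C for 6–24 hours, until clear. Purify on silica.
4. Prepare a library and shotgun sequence around 2–4 million reads.
5. Keep reads of at least 24 bases, remove duplicates, and assign them by lowest common ancestor against a broad database including human, dog, goat and other livestock.
6. Record dog reads (D) and human reads (H), and calculate D/(D+H). Interpret it against your controls, because no dividing line has been validated.
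7. Check each host's reads separately for short lengths and terminal C-to-T damage. Ask whether dog reads could derive from eaten dog meat or later contamination. The bacterial community provides a supporting check.

Choose your six from pieces where authenticated DNA and lipids both indicate a person. If dog DNA predominates, publish the disagreement, describe the piece as possibly canine and keep it out of the human collection. If the DNA is unusable, catalogue it as "human-like lipid profile, producer unconfirmed."

The evidence for this mismatch is thin. It supplies no error rate and does not prove the lipids wrong, and the idea that dogs acquire the profile from human food or faeces is untested. Tabulating both results, including some from your dog group, will show how well they agree at your shelter.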